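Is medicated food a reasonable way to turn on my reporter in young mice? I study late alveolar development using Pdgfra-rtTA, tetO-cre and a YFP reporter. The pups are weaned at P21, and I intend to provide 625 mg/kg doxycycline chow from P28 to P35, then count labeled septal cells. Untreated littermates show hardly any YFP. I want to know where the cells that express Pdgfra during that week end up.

Yes, go ahead with the food. The age to worry about is just after birth, when a litter lives on milk that probably contains too little of the mother's doxycycline. That is why labeling from P0 starts with injecting the pups. Yours will have been weaned for a week and will take in the drug directly with every meal, so that concern does not apply. Replace all their regular pellets at P28, collect at P35, and make the routine check of how many PDGFRα-positive cells carry YFP.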